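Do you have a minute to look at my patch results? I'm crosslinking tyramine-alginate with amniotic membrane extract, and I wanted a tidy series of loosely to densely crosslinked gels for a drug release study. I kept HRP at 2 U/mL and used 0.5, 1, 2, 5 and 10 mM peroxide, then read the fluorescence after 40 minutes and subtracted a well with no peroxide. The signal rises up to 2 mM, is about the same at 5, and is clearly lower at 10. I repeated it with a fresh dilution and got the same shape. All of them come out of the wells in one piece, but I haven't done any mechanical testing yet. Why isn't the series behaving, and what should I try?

Most likely the excess peroxide is inactivating your HRP, a familiar effect in tyramine gels. The plateau could also mean you're running out of accessible tyramine.

For your series, try 0.25, 0.5, 1, 1.5 and 2 mM at the same HRP, dropping any that won't hold together. First, read 2, 5 and 10 mM kinetically until flat, since the higher doses may just be unfinished at 40 minutes. If they stall low, repeat with fivefold more HRP. Recovery points to inactivation. For denser gels, use that extra enzyme or more highly substituted alginate.

Fluorescence also counts extract crosslinks and can self-quench, so confirm the ranking by swelling or compression. If they disagree, the reaction may be dimming the extract's own fluorescence, which your no-peroxide blank would miss. Check for an early dip in extract alone with HRP at each peroxide dose. Before loading drug, check that it tolerates HRP and peroxide, especially if it's a protein or phenol.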